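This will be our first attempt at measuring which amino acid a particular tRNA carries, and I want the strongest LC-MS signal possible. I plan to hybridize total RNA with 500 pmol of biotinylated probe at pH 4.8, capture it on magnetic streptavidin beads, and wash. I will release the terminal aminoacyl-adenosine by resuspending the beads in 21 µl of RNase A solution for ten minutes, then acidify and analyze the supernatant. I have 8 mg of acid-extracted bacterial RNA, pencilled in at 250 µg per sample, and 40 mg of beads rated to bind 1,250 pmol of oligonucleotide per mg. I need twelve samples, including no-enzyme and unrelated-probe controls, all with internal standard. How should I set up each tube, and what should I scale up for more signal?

Each captured, charged tRNA yields at most one aminoacyl-adenosine, so the first task is to find what limits capture. As a rough figure from general knowledge, tRNA makes up 10 to 15 percent of bacterial RNA. At about 25 kDa, 250 µg of total RNA contains 1,000 to 1,500 pmol of tRNA, and a typical species at 1 to 4 percent contributes 10 to 60 pmol. The 500 pmol of probe is already in large excess, so more probe should add little.

RNA input can rise. Twelve portions of 650 µg use 7.8 mg and supply roughly 25 to 160 pmol of target each, still comfortably below the probe amount.

The bead stock would allow 3.3 mg per tube, which is tempting. Beads must bind all the probe, since free probe competes with hybrids, but that requires only 0.4 mg at rated capacity. A modest margin is reasonable for bulky hybrids. Eight times the requirement would capture little more, while forming a pellet that could be hard to resuspend in 21 µl, retain wash liquid and product, and carry more nonspecific tRNA. Using all the beads therefore risks lowering the signal, and enlarging the digest to accommodate them would dilute it.

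The release chemistry needs no redesign, because RNase A cuts after the last cytidine of the tRNA and frees the terminal adenosine with its amino acid. That ester does hydrolyse at neutral or alkaline pH, so the washes and digest should stay near pH 5, finishing in ammonium acetate for LC-MS compatibility.

Each tube should receive 650 µg of RNA and 500 pmol of probe at pH 4.8, followed by about 0.6 mg of beads. After washing, digest in 21 µl for ten minutes with internal standard present, then acidify and collect the supernatant. Controls get identical quantities, apart from the omitted enzyme or substituted probe. A gain approaching 2.6-fold is likely, although absolute recovery is uncertain. Scale up the RNA, and leave the remaining 33 mg or so of beads in the bottle.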